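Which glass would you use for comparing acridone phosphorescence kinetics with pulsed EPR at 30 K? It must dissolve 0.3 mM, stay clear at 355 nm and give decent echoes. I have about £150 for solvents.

I'd use 4:1 ethanol:methanol by volume. It forms a reliable glass, is transparent at 355 nm and should dissolve 0.3 mM acridone with sonication and gentle warming. Ordinary alcohols typically give phase memory times of a microsecond or more at 30 K, enough for field sweeps and kinetics.

1. Buy small bottles of anhydrous, spectroscopic grade solvents, allowing roughly £60 to £90. Avoid denatured ethanol, whose additives can absorb or emit.
2. Make one stock for both experiments, since hydrogen bonding affects acridone's photophysics. Check that its absorbance survives filtering.
3. Degas by freeze-pump-thaw in quartz, freeze in liquid nitrogen the same way each time, and run a solvent blank.
4. Measure the echo decay before spending more. If it is too short, put the remainder towards a gram or two of ethanol-d6 and a little methanol-d4, and repeat the optical measurement in that mixture. Acridone's NH exchanges with the solvent, which may change the lifetime, and the deuterated glass itself may slow the decay of such a long-lived triplet, so set the laser repetition rate from the new value.

If cracking is troublesome, try 2-methyltetrahydrofuran, though solubility will need checking and the kinetics may differ.

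Record the phosphorescence at 30 K too if possible. Even then, the echo can fade faster after the flash than the emission, because it also reflects spin-lattice relaxation between the triplet sublevels.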